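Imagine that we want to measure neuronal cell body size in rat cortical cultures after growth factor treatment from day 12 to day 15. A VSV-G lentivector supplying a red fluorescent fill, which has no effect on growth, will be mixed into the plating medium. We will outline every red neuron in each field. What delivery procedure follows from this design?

Measurable neurons equal surviving neurons multiplied by the fraction transduced. Because the vector integrates, that fraction depends on how receptive the cells are at exposure, however late we image them. Established neurons are less receptive, and for them hyaluronidase at 10–30 U/mL raises the fraction. Here, however, exposure happens at plating, when neurons transduce readily, and early expression is harmless. There is therefore no age-related shortfall for an enzyme to recover. Plate with the ordinary vector dose, confirm red labelling after a week, and measure cell bodies as intended.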